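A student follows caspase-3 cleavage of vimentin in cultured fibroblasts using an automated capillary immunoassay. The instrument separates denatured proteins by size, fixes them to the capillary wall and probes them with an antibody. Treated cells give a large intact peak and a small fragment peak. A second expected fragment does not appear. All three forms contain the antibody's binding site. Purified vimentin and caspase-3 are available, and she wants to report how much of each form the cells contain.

**Question 1. Do the relative peak areas give the proportions of molecules?**

They do only if every form gives the same signal per molecule. An antibody assay can respond very differently to a protein and its fragments despite denaturation and a shared, complete epitope. Linear detection and loading normalization leave that difference in place. She needs to measure the same fragments without an antibody. The evidence is qualitative and comes from membrane blots of one protein, so she must establish the size of any bias on her own instrument.

**Question 2. How should she obtain the proportions?**

1. She digests purified vimentin with tenfold steps of caspase-3, choosing doses where each product accumulates.
2. She splits each digest between a Coomassie gel and the instrument, ideally using antibodies against both ends and the middle. This is the decisive comparison, because a well-stained, epitope-containing fragment with a tiny peak exposes a blind spot.
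3. She identifies the gel bands by mass spectrometry, comparing coverage with intact vimentin, and matches them to peaks. Apparent size alone can mislead. Deleting about six residues around a proposed site can confirm it.
4. Within both linear ranges, she calculates n = C/M from stain intensity C and sequence-calculated mass M. The response is r = W/n, where W is peak area for the corresponding dilution. Dye binding varies, so r is approximate.
5. She adds digest to already denatured lysate to check that the factors hold.
6. She converts each experimental area I to 100 × (I/r)/Σ(I/r), checking that this reproduces a separate digest's stained composition. The percentages cover only tracked forms. If the factors agree within error, raw fractions suffice.

**Question 3. Is the second fragment absent?**

She cannot tell until spiked dilutions show that a meaningful amount of that very fragment would be detected. The other peaks cannot establish this. If it barely registers, she needs another antibody or targeted mass spectrometry of gel slices.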